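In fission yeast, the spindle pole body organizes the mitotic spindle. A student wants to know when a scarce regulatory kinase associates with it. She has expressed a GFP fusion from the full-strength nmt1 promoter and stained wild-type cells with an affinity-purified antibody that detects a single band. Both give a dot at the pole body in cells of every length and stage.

Let N(t) be native occupancy, and consider what each measurement contains, ignoring scale factors:

Fusion signal = N(t) + E(t).

Antibody signal = N(t) + X(t).

E is binding caused by excess protein. X is staining of another pole component, which could share the kinase's blot band. If both persist, both signals stay positive even when N is zero. Two equations with three unknowns cannot determine N, however well the signals agree. Evidence that X commonly matters is thin, but staining depleted cells would test it.

The solution is a measurement that drops both extra terms. Fusing mNeonGreen to the chromosomal gene under its own promoter removes E, and imaging it directly removes X. Brightness is then proportional to N times the light emitted per molecule. A weak signal should therefore be raised with a tandem tag, since increasing expression restores E.

Confirm integration by PCR and check growth and mitotic duration against the parent. Film with red tubulin, timing each appearance and disappearance against spindle formation and elongation. Because faint pools can be missed and tags can alter targeting, describe dark intervals as "not detectable."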